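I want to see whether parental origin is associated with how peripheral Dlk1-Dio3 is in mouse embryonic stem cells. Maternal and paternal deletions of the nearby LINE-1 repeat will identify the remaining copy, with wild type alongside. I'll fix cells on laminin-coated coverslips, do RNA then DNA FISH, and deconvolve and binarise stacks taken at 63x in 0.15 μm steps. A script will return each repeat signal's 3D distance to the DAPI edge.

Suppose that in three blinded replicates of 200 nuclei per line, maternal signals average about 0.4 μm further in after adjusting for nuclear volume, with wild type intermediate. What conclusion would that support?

Each deletion leaves one repeat signal of known origin: the paternal deletion reveals the maternal copy, and the maternal deletion reveals the paternal one. Wild type contains both, so its intermediate average is what I would expect if the alleles keep their usual positions in the deletion lines.

Does it matter that DAPI marks chromatin and not the lamina itself? Peripheral chromatin lies against the lamina, so the two boundaries should agree to within roughly the optical resolution. Any offset from staining or thresholding applies to both alleles and largely cancels in the comparison. To create a 0.4 μm difference, the edge would have to shift by about that much between two lines of the same cell type, processed identically, in all three replicates. Nothing here suggests that, and nuclear volume is already accounted for. The DAPI edge is an adequate reference.

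Signal centres can be located more finely than the spots are wide, and averaging 200 nuclei per line in each blinded replicate makes a shift of this size readily measurable.

The result supports an association between parental origin and radial position. In these embryonic stem cells, the maternal Dlk1-Dio3 region, as marked by the neighbouring repeat, lies on average about 0.4 μm further from the nuclear periphery, and the paternal copy is the more peripheral.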